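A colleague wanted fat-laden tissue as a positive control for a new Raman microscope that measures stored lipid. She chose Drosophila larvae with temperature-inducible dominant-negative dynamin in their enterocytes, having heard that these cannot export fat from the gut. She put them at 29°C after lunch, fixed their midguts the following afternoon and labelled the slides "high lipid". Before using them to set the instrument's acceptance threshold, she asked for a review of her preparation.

The day between warming and fixation is the problem. Dynamin-blocked enterocytes load with droplets in 3 to 6 hours, then lose much of that store by 24 hours, possibly because uptake also stops. These slides could make a good microscope appear insensitive. She should prepare fresh larvae at 18°C, transfer them to prewarmed food at 29°C and fix at about 6 hours, together with driver-only controls. The timing is known only from qualitative imaging of second instars, so she should confirm loading in siblings with Nile red before setting any threshold.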